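Having the ingredients of a function does not ensure its delivery, so tests of presence tend to overrate performance.

Lung slices stored cold for weeks with iron chelators pass live/dead staining as well as slices stored without them. Yet they regain less metabolic activity when warmed, possibly because essential iron has been removed.

Some mutant mouse livers stain for the enzyme that turns carbon tetrachloride into a damaging product, yet show no injury after a dose, perhaps because too little is converted. Both stains promise more than the tissue does.

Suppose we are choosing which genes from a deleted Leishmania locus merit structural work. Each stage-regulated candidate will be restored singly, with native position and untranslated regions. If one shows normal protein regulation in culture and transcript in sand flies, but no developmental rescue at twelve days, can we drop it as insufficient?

These checks, like the stains, establish only potential. Taking them for delivery could cost us a good candidate, because such lines can lack detectable protein in the fly. The reason is unknown. Before dropping one:

1. Run it beside wild type, the deletion and an intact whole-locus add-back.
2. Immunostain gut-derived cells when wild type expresses the protein, comparing morphological stages against deletion background.
3. Record "insufficient alone" only if protein is properly expressed and the whole locus rescues.
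4. If protein is absent, record "unresolved" and keep the candidate. Suspect the construct when the expressing stage is present. When it is not, the absence may have produced the arrest or followed from it.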